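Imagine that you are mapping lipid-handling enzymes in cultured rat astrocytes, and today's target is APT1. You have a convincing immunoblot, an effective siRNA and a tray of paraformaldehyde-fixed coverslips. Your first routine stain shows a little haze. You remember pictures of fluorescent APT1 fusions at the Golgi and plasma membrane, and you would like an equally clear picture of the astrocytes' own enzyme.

Most of you would now try a gentler detergent and adjust things until the Golgi lit up. But that familiar picture seems to be a product of the fluorescent tag, so you would be tuning toward the wrong answer. And gentleness is unlikely to help, because the probable obstacle is a concealed epitope. Ordinary staining can miss native APT1 altogether.

What you want is denaturing antigen retrieval, used where you would normally permeabilize. Write this down: 5% SDS, 10 millimolar Tris, 1 millimolar EDTA, pH 9.0. Leave the fixed cells in it for thirty minutes, then heat them, still submerged, at 95°C for five. Let them cool, rinse the SDS away thoroughly, block overnight and add your antibodies. Where this works, you see mostly mitochondria.

Will it work in rat astrocytes? Not every lab gets the same result, so you must find out. Put retrieval beside Triton, each with and without your siRNA, and believe the signal that silencing removes. Check with TOM20 that the mitochondria have kept their shape, too.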